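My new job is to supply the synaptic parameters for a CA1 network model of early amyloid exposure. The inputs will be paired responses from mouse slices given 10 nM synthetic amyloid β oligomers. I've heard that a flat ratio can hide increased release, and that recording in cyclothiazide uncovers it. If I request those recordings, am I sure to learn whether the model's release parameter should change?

No, I'm not. At these synapses, oligomers can lower the ratio in cyclothiazide while the standard ratio stays level. But besides inhibiting AMPA receptor desensitization, the drug could alter release, inhibition or the oligomers' action, and I might build a drug effect into every simulation. Freezing the parameter because the ordinary ratio is flat would be unsafe too.

Imaging without cyclothiazide works whatever the drug is doing. I'll request FM1-43 loading, an ADVASEP-7 wash and unloading at a fixed 5 Hz, with frames 15 seconds apart, in treated and vehicle slices.

The recordings can back that up, using 100 µM cyclothiazide in both groups and time-matched slices without it. Labs disagree even on which way it moves the control ratio, so we'll check ours before and after 10 minutes' exposure, beside solvent controls. Masking by desensitization stays out of the model unless that ratio rises and oligomers blunt the rise.

I'll set the release parameter from the imaging. At this dose I expect a shorter half-life, and on seeing it I'll raise the parameter.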